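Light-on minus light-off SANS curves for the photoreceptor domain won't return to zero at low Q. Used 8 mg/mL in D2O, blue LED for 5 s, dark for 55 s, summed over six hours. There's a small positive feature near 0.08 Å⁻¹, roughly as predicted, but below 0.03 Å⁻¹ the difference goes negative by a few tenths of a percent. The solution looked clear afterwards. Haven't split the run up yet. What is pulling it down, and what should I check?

My best bet is slow drift combined with the order of your frames. If aggregates gradually build up, low-Q intensity rises, and a dark frame that always follows the light frame is slightly higher. A clear solution doesn't exclude this. However, with 360 cycles, steady drift would need to be large, around 0.5% per cycle, to explain the whole dip, so it is easy to test.

Split the run into hourly blocks and plot the dark low-Q intensity against time. Then subtract the average of the dark periods before and after each flash, which cancels linear drift. If the dip disappears, use that subtraction, and spin or filter the next sample and lower the LED power.

If the dark intensity is steady, the dip is synchronous with the light. It could be real, from dissociation or increased repulsion, or come from LED heating. Bin the dark period by time and compare the recovery with the photocycle measured by UV-visible absorption in D2O, where recovery is often slower. Check too that the difference vanishes at high Q, since a normalization error is most visible where intensity is greatest.

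Next time, run half the concentration, as interaction effects should shrink proportionally, and measure dark curves a few degrees apart for a heating signature. An inactive mutant under the same LED is the best control.

If the dip remains unexplained, run buffer with identical cycling, frames and beamstop, and subtract any on-minus-off difference it shows. Some wire detectors have a small frame-locked response that spreads from beamstop leakage into low Q, though it may be too weak to explain your dip.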